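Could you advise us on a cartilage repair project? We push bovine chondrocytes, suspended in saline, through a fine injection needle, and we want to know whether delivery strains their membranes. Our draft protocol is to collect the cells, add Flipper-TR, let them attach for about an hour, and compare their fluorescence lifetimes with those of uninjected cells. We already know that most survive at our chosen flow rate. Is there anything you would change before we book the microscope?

A quick run of that protocol could declare injection harmless to membrane tension simply because the cells had an hour to recover. Label them beforehand and fix them at the needle, since lifetime differences can persist through fixation.

Incubate live chondrocytes with 1 µM Flipper-TR for 40 minutes at 37 °C. Inject, then immediately bring the collected suspension to 4% paraformaldehyde. Leave it for 15 minutes at room temperature and rinse twice. Process uninjected cells and cells rested for ten minutes the same way, adjusting that rest with a time course.

I know of no validation in chondrocytes, so also fix labeled cells in normal PBS and while swollen in half-strength PBS. The swollen sample should have the longer lifetime. If it doesn't, fix sooner or find a way to image live before believing a negative result.

Mount everything on poly-L-lysine, keep the wait before imaging equal, and focus at each cell's equator. Fit two exponentials and compare the photon-dominant lifetime among fixed samples only. Live calibrations cannot turn these values into tension.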